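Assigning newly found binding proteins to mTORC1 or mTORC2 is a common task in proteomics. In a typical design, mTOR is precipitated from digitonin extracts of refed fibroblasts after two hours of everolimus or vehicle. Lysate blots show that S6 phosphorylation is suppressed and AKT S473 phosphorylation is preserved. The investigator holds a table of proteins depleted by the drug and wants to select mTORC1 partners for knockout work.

Depletion by everolimus cannot assign a protein to mTORC1. Within two hours, the drug can reduce recovery of Rictor as well as Raptor despite steady phospho-AKT, so the table may include mTORC2 partners. Phosphorylation is an unreliable guide to association in either direction, since ATP-competitive inhibitors can suppress it while leaving complexes recoverable.

First compare Rictor/mTOR and Raptor/mTOR between drug and vehicle precipitates, expecting both to fall. This check matters because few cell and buffer combinations have been characterized. Then assign candidates using separate Raptor and Rictor immunoprecipitations from vehicle-treated cells.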